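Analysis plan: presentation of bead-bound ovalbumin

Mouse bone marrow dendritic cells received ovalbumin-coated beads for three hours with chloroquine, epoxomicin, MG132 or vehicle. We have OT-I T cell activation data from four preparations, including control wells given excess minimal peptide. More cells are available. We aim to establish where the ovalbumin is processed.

Before assigning a compartment, we will stain surface H-2Kb under each assay condition and divide background-subtracted fluorescence with drug by that with vehicle. Chloroquine can lower human HLA-A2 while excess peptide still stimulates normally. Evidence is limited, so mouse cells need their own check. If H-2Kb falls, we will report drug sensitivity without claiming endosomal processing.

Only inhibitors preserving H-2Kb and viability will inform the route. We will assign it separately with and without 100 ng/ml LPS added alongside the beads, because TLR4 stimulation can make presentation proteasome-dependent.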